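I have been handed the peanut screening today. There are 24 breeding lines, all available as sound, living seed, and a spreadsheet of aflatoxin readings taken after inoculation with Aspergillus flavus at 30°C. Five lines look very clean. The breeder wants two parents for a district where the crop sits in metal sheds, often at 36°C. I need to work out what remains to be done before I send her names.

My readings describe seed at 30°C, but the sheds are six degrees hotter. In maize, a resistant line can become as contaminated as a susceptible one at 35°C, apparently because the kernel's defences falter while the fungus carries on. That evidence is narrow and may not transfer to peanut, so I must check directly.

I will run the five candidates and both resistant and susceptible checks at 30°C and 36°C simultaneously. Moisture, local isolate and duration will match, with three replicates in each of two runs. I will record spores as well as toxin.

Killed seed goes into both incubators. If heat raises toxin only in living seed, I will suspect failing defences. If even dead seed stays clean, the fungus may be suppressed, and I cannot credit the lines.

After fitting log toxin to line, temperature and their interaction, I will take each line's worse mean and nominate the two lowest, pending wounded-seed and field tests. If none holds up hot, I will ask her for more germplasm.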